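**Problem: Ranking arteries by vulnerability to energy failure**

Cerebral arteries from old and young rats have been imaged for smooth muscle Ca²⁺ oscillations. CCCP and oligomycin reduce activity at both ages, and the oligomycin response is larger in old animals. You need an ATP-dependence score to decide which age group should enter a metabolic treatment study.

A fall in oscillations under oligomycin can reflect reactive oxygen species (ROS) as well as lost ATP. CCCP can produce a similar fall through depolarization, so it does not validate the score. Older vessels could rank higher simply because they accumulate more oxidants.

**Remedy**

1. At each age, test vehicle, 1 µM oligomycin for 20 minutes and 1 µM CCCP, all with and without the mitochondrial antioxidant MitoTEMPO (10 µM).
2. Express inhibition as 1 − after/before. Compare antioxidant and untreated groups directly, using one value per rat.
3. Measure both total ROS and superoxide, with pyocyanin as the positive control and N-acetylcysteine as the negative.

**Decision**

Selective relief of oligomycin's effect means the raw score includes oxidation. If the age gap also closes, do not select animals on supposed ATP dependence. Relief of both drugs suggests a common ROS mechanism. Score leftover inhibition as energetic only once ROS are controlled and an ATP assay supports it.

This effect has not appeared consistently across labs. Verify it at your working temperature and pressure.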